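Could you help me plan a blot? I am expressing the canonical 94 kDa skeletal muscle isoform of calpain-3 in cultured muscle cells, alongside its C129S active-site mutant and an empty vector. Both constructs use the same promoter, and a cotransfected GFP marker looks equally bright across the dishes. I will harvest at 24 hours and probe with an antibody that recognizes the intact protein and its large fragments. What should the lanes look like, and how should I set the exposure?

Most people would first sketch a weak full-length band with fragments for the wild type and a strong intact band for C129S. That is the right prediction here.

It can mislead with a splice variant or an unfamiliar cell type, where self-cleavage may be slower and other proteases may cut both constructs. You have the canonical muscle isoform, whose rapid autolysis is known to dominate its processing, so removing that activity should preserve most of the protein.

1. Harvest all three dishes together into hot SDS sample buffer to limit breakdown during extraction.
2. Load equal total protein on a gel that resolves roughly 50 to 100 kDa, and confirm transfer with a total protein stain.
3. Set a short exposure using the mutant's 94 kDa band, since it is likely to saturate first.
4. Take a longer exposure for the remaining intact wild type and its fragments around 55 to 60 kDa.

Use the vector lane to identify endogenous and nonspecific bands, and read the accumulation of intact C129S as loss of autolysis.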